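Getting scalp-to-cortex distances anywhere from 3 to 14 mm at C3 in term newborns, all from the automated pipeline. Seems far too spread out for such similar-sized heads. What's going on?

Most of that spread is probably segmentation error, as I'd expect roughly 5 to 10 mm. Low values suggest CSF or skull labelled as cortex, or a clipped scalp mask. High ones suggest missing cortex or padding counted as scalp. If the pipeline gives FSL Betsurf both T1 and T2, compare with automatic T1 thresholding and T1-only Betsurf. Adding T2 can worsen the newborn scalp fit, possibly because scalp contrast is poorer on T2.

Overlay both surfaces and the measurement line on the T1 (for scalp) and T2 (for cortex) for the three lowest and three highest cases, and measure by hand. If the boundaries are wrong, fix the scalp threshold or use a neonatal brain segmentation such as dHCP's. If the line runs obliquely or down a sulcus, check C3's placement and take the shortest 3D distance to a smoothed cortical envelope.

Where the manual measurement agrees within about a millimetre, keep the value. Birth-related scalp swelling, extra CSF and head position all produce real differences in similar-sized heads.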